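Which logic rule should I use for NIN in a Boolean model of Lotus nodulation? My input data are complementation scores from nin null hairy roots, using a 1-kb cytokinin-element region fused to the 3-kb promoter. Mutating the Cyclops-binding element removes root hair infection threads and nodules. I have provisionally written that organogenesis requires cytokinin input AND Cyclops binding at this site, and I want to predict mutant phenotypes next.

The usual approach turns each lost phenotype into a required input, but here that would encode a weakness of your construct. The 1-kb enhancer barely suffices, which exaggerates dependence on the Cyclops site. With about 5 kb, rescue improves and nodules survive the mutation, although root hair threads are still lost. Repeat the intact and mutated pair using the 472-bp core plus 2.4 kb upstream and 2.2 kb downstream. Fit separate infection and organogenesis rules to those scores, dropping that AND requirement for organogenesis. Treat both rules as provisional until tested at the native locus.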